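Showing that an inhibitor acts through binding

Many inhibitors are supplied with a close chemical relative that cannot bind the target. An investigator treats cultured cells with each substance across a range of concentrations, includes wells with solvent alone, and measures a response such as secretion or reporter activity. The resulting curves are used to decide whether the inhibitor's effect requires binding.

An analogue that cannot bind may still be more toxic than its parent. In serum-free human fibroblasts, the control CLR03 can depress 24-hour viability above roughly 17 µM, although the tweezer CLR01 is tolerated at 50 µM. Injured control cells give less signal, making real inhibition look nonspecific. Because such thresholds are tentative and depend on conditions, measure each compound's tolerated range yourself, requiring perhaps 90% of solvent-only viability. Compare equal concentrations where both pass. Judge higher tolerated inhibitor doses against solvent, and state that specificity there is untested.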